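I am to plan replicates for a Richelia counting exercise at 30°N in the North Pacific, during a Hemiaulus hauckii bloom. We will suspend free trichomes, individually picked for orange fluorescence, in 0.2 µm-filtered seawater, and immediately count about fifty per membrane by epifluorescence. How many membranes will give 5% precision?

Counting by one signature makes me wary, because variants without it go unscored. Sugar analysts miss galactose in zebrafish eggs when its attachment defeats their usual enzyme. Here, Richelia within H. hauckii can be red and hidden on filters, showing up reliably only when live hosts are crushed on glass.

But that failure needs an unrecognised form in the sample. Our water will contain no diatoms, and every trichome will have been chosen for being orange. Nothing of the hidden kind goes in.

I can use ordinary counting statistics. Relative error is about one over the square root of the count, so 5% needs 400 trichomes. I will mix well, prepare eight membranes and count the orange trichomes directly.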